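In blind single-cell plasmid electroporation in the mouse brain, pipettes filled with saline or artificial cerebrospinal fluid (ACSF) detect neurons but fail to label them. These solutions seem natural because the tip stays outside the cell, but successful detection is no evidence that a solution supports transfection.

Use potassium gluconate internal solution instead. It gives labelled neurons: expect roughly one per six penetrations with ordinary patch pipettes and untuned pulses. Prepare 125 mM potassium gluconate, 10 mM NaCl, 20 mM HEPES, 3 mM Mg-ATP and 0.4 mM Na-GTP, at pH 7.3 and 290 mOsm. Add plasmid at 0.1–0.2 µg/µl and Alexa-594 at 250 µg/ml, then filter at 0.2 µm.

The following tuned settings are workable starting values and, on limited experience, label about half of confirmed neurons. Enter the brain with a 3–6 MΩ pipette at about 150 mbar, then search at about 15 mbar and 2 µm/s. Stop when resistance rises by 8–10%, and release the pressure without suction. Record for 1–2 minutes. Confirm silent contacts by injecting 2 or 5 ms current pulses, increasing from 10 to 200 nA until spikes appear. This identifies neurons that would otherwise be missed.

Electroporate with negative pulses of 0.5–2 ms at 50 Hz for 0.3–2 s, setting the voltage to deliver about 1–1.5 µA. Space sites about 200 µm apart and perfuse after 4–7 days.

Electroporation briefly makes the membrane permeable, and saline and ACSF differ sharply from the potassium-rich cytoplasm. One possible explanation for their failure is that mouse neurons tolerate disturbed ion gradients poorly, but conductivity, buffering or nucleotides could matter instead. Keep the whole recipe, which covers all of these possibilities.

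If labelling fails with internal solution, check the plasmid, tip clogging and delivered current. To test saline in a different preparation, alternate it with internal solution at mapped sites, using identical plasmid and pulses, and compare the numbers of labelled cells.

This applies to robotic electroporation in anaesthetised adult C57BL/6J mice, where saline and ACSF fail in visual and motor cortex and internal solution works in both areas and in hippocampal CA3. Extracellular solutions do work in tadpoles. For other species, awake animals, visually guided work or other cargo, treat saline as unproven and start with internal solution.

For blind plasmid electroporation in mouse brain, fill the pipette with the complete potassium gluconate solution by default.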